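A bottle of ordinary culture serum contains sphingosine-1-phosphate, the very lipid that sphingosine kinase 1 makes. This possibly explains why an inhibitor of that enzyme may affect cells only at high, unselective doses. With its product arriving from outside, the enzyme would seem to matter less than it does.

The source can also be a living cell. Dendritic cells given a self protein may stimulate T cells little better than those given none, probably because they already present their own version. In each case, an existing supply would conceal how much the response depends on the substance.

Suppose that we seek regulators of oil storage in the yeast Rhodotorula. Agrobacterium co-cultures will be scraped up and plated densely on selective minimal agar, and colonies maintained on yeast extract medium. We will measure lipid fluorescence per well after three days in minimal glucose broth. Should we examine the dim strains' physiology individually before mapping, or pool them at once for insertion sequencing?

Dense plating surrounds each transformant with other cells. Bacteria and untransformed yeast might deliver a missing product, as serum may, having made it on the spot, as dendritic cells probably do. A mutant so supported would later starve, fluoresce weakly and enter the list as a false oil regulator. Switching to a cleaner medium would not help, since the suspected source travels with the inoculum.

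Individual examination is the better choice. In Fusarium, minimal selection can recover mutants incapable of growing on that medium alone, possibly through feeding, and growth-dependent screens enrich them. Whether this yeast behaves similarly needs testing. Streak each hit to bacteria-free single colonies on rich agar. Spot equal numbers of washed cells, well separated, on rich, antibiotic-free selection and screening media, with the parent for reference. Treat strains that grow well only on rich agar as candidate auxotrophs, and supply nutrients in pools, then singly. Measure biomass alongside fluorescence, and classify a hit as nutritional if supplementation restores both.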